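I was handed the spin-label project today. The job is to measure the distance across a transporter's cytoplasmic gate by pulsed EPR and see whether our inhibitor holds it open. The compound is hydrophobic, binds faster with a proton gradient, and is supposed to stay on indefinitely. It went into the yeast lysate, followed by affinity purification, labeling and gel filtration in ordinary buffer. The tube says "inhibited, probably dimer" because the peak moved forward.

What tells me there is drug in that tube? Nothing does yet. Its reputation comes from energized membranes, and it may have failed to bind in lysate or left during the washes. I could measure the resting gate and wrongly call the inhibitor ineffective.

So I will first dose the purified, labeled protein at 100 µM, keeping drug in molar excess, for two hours on ice. Having no gradient need not prevent binding. A matched aliquot gets solvent, and I will freeze both and compare distance distributions.

I can't trust "dimer" either. A captured yeast complex could move the peak with the pocket still empty. I will check color and gel bands and request a mass spectrometry search against yeast proteins. EPR gains nothing from a bulky partner, so I would prefer partner-free material.

Other groups' experience is mixed, and my protein might have kept its drug. Distances alone won't settle that, so I will measure bound compound by LC-MS before I consider skipping the late dose.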